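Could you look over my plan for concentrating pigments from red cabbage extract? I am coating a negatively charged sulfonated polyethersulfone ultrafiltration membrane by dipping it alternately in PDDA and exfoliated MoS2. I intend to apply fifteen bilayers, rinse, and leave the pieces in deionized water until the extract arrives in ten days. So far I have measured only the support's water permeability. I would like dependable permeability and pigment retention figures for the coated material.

Your most important change is to add a short drying step before storage. Fresh coatings of this kind can slough off when they go straight into water, so you could end up measuring partly uncovered support.

1. Reduce the coating to about nine bilayers, since delamination sets in beyond roughly twelve. If possible, replace free PDDA with PDDA-functionalized reduced graphene oxide of the same flake size as your MoS2, which limits restacking.
2. After the last rinse, hold the pieces at 60 °C for 10 minutes, and then immerse them. Accept a moderate drop in flow, but never let the support dry right through.
3. Treat those settings as provisional. They rest on visual evidence from polysulfone/sulfonated polysulfone, and your polymer differs. Soak treated and untreated pieces, look for floating film, and adopt the gentlest treatment that prevents it.
4. Calculate volume/(area × time × pressure) for coated and plain pieces, both dried and undried. Any extra loss in the coated pieces points to restacking.
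5. Confirm that steady-state polyethylene glycol rejection holds over the ten days before you introduce the extract.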